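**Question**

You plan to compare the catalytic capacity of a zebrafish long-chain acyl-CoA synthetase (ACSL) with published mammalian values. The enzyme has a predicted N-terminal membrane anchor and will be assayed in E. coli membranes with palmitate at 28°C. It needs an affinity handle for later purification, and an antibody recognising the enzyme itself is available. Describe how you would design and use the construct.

**Model answer**

The handle makes the measured molecule different from the one of interest. Added material near a surface that moves or binds can lower function while leaving the protein abundant and apparently healthy. For example, a bulky tag on the A2A adenosine receptor's cytoplasmic tail spares antagonist binding but weakens signalling, probably by obstructing G protein coupling.

In an ACSL, the vulnerable part is probably the small C-terminal domain, which folds over to complete the active site. Tagging there to avoid the anchor could depress rates, and the deficit would be mistaken for a species difference.

Human ACSL6 tagged at its C-terminus can be measurably active yet about tenfold slower per enzyme than when tagged at its N-terminus. Evidence across laboratories is mixed, and the fish enzyme needs its own test. I would put His6 and a short linker before the full-length sequence, keep the anchor, and stop after the last native residue. I would check Vmax and Km against untagged enzyme, using the antibody to measure amounts. Finally, I would read how each mammalian comparator was built, and not treat C-terminally tagged values as native.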